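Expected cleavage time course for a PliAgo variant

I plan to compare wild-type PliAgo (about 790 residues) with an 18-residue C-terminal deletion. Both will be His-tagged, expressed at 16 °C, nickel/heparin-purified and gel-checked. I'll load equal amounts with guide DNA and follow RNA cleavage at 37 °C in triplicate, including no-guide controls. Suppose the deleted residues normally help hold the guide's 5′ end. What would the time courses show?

Let's start with what the 5′ anchor does. It helps Argonaute retain the guide and positions it so that the paired RNA lies correctly across the active site. If we remove part of that anchor, we expect fewer productive complexes and therefore slower cleavage.

Could our loading conditions hide that? If protein and guide are far above the dissociation constant, a weakened pocket can still fill, and the other contacts along the guide will help. But for the curves to coincide, the deletion would have to affect affinity alone, with occupancy remaining nearly complete and positioning intact. That is plausible for one lost contact, but less so when we remove 18 residues that help build the pocket. Generous loading could narrow the gap, though we wouldn't expect it to erase it.

We should also ask whether the deletion disturbs more than anchoring. An Argonaute's C terminus belongs to the PIWI domain and packs against the MID domain, so trimming it could loosen the catalytic fold. A clean gel band wouldn't tell us. Similar soluble yield and heparin elution would argue against gross misfolding, and any subtler damage would most likely slow cleavage further. This limits how we explain a defect without reversing our prediction. We should keep the His tag at the N terminus of both proteins so that it stays clear of the pocket.

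So we expect wild-type product to accumulate and level off, while the deletion gives a shallower initial slope and less product at early and intermediate times. It may partly catch up during a long incubation, and both no-guide controls should stay flat. We can't predict the fold difference, so we should sample well before wild type plateaus. That result would fit the proposed anchoring role, although assigning it specifically to 5′-end binding would take a guide-binding comparison.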